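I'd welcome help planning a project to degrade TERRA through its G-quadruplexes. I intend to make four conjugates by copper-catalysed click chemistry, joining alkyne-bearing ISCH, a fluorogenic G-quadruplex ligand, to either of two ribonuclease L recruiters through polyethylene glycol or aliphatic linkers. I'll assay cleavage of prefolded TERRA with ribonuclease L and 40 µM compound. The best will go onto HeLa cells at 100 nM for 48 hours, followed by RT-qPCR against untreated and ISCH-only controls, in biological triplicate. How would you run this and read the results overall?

A linker could weaken G-quadruplex recognition, but flexible tethers generally leave the aromatic stacking surface available, and ISCH reports its own binding. A quick fluorescence titration against TERRA, mutant RNA and duplex DNA will confirm this while ranking your conjugates.

Remove residual copper, fold TERRA in potassium buffer, and compare cleavage with enzyme-only and compound-only reactions, titrating down from 40 µM. For HeLa samples, use DNase treatment, no-RT controls, several subtelomeric primer pairs and stable reference genes, and check viability.

Go ahead with the design. Enzyme-dependent cleavage plus lower cellular TERRA than both controls would support targeted degradation, and losing that decrease after ribonuclease L knockdown would confirm the mechanism.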